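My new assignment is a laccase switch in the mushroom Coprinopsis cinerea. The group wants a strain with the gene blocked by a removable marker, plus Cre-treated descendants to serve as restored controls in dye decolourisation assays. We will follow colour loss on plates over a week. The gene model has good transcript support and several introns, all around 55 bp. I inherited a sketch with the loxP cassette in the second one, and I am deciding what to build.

A rushed version could give me weakly decolourising controls, and I would blame incomplete excision or a second mutation. The real cause could be the loxP left behind. It adds at least 34 bp to a tiny intron and can fold into a hairpin. Impaired splicing is only a proposed mechanism, but keeping the donor, branch point and acceptor does not guarantee recovery.

I will therefore redraw the arms to meet about 7 bp ahead of the start codon, with every native base retained. The cassette will cut the coding region off from its promoter, and the small remnant should be better tolerated. I need direct loxP repeats, minimal linker, and an orientation that creates no extra start codon.

Once I have confirmed that the purified transformant loses activity, I will apply Cre and keep isolates whose PCR product is longer than wild type by exactly the scar, with no cassette band.

The precedent is narrow and other groups' outcomes differ. I will plate equal inocula of several excisants, their parent and wild type, then compare when clearing begins and how strong it becomes.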